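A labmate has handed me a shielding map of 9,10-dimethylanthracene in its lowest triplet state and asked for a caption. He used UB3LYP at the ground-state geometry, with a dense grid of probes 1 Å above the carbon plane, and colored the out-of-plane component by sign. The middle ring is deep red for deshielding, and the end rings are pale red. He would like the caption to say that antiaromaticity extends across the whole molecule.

His claim rests on the pale regions, which are the ones I can least trust. UB3LYP-GIAO makes small acene triplets appear more antiaromatic than full π-space CASSCF does, by something like 10–30 ppm in NICS(1)zz. A ring that ought to be blank can therefore turn pink. A finer grid would only draw the same bias more sharply, and low spin contamination would not exclude it.

So the caption has to wait for CASSCF-GIAO. I will keep his geometry, use 6-311G(d) in Dalton, make the core's fourteen π electrons and fourteen π orbitals active, and optimize the wavefunction for the triplet. Because CASSCF can shuffle states, I will check the symmetry and dominant configurations.

With z normal to the rings, I will read σzz at 1 Å above each center, retain the orbital part alone, and reverse the sign. Clearly positive means antiaromatic, clearly negative means aromatic, and within a few ppm of zero means nonaromatic. Ground-state benzene, near −27 ppm, gives me a scale.

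If the end rings come out near zero, their isotropic NICS(0) and NICS(1) should too. I will leave NICS(0)zz out of the decision, since it can stay large and positive in a nonaromatic ring. Any remaining doubt calls for an isotropic shielding map, where strong antiaromaticity shows as a deshielded interior with weakened bond shielding displaced outward.

If the job exceeds our allocation, I will run UHF-GIAO with his geometry and basis. Its error usually points the opposite way, so I can accept any label the two methods share. An end ring that is mildly negative in UHF and mildly positive in UB3LYP goes into the caption as probably nonaromatic, with both values and no claim that they are strict bounds.

I will not simply shift his color scale, because the bias varies between rings. Evidence beyond the parent acenes is also thin, which is another reason to calculate this derivative directly.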